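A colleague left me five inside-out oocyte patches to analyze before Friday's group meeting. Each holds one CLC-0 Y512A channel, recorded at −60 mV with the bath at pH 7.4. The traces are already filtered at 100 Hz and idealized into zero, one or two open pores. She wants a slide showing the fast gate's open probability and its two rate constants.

The construct is Y512A, which still closes its slow gate roughly once a second under these conditions. Some closures last under 200 ms and merge with the tail of the 10 ms fast closures. Keeping them would depress the open probability and opening rate while leaving the closing rate looking normal.

For each patch, I will fit τ₀ to the initial straight stretch of the semilogarithmic cumulative zero-current dwell distribution. I will then delete zero-current events exceeding 5τ₀, around 50 ms, along with their entries and exits.

The surviving level times T and transition counts N give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁), and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁).

Because the cutoff is only a convention, her slide should show the excluded time and the results from 4τ₀ to 10τ₀. If α remains below N₁₂/T₁, I will need a model with inactivated states. I will also suggest the cleaner C212S background for her next injections.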